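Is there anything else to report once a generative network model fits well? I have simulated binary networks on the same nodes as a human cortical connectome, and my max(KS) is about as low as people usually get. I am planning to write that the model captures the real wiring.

Report long-range accuracy separately, because that score mainly reflects local structure. In length-matched rewiring, it suffers more when short edges move, through their effect on clustering, although moving long edges displaces hubs more. You could have a low value and hardly any correct long connections.

Split the edges at roughly 30 and 90 mm. For each group, state what fraction of real edges you reproduced and what fraction of simulated edges are false. Add the Spearman correlation between real and simulated node degrees. If long-edge recovery and that correlation are poor, narrow your claim accordingly.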